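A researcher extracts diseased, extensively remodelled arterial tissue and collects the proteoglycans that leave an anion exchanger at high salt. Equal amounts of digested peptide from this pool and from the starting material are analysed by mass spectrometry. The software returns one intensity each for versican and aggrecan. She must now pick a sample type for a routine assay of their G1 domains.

Each reported intensity sums peptides from intact molecules and proteolytic fragments, which the column sorts largely by their glycosaminoglycan chains.

**1. Which sample should she use for G1?**

She should use the starting material. Cleaved G1 has no such chains and elutes early, so expect weaker G1 peptides in the pool. Removing background is unlikely to compensate, because proteoglycans overall gain only about threefold. The pool-to-extract ratio is roughly f/p, the recovered fraction of G1 divided by that of total protein.

**2. Would unchanged protein totals mean that the column did nothing?**

No. Falling G1 and rising C-terminal G3 can cancel. She should sum intensities in 50-residue bins, plot log2(pool/extract) along the domain map, and report each domain separately.

**3. How can she check her choice?**

She can immunoblot pilot fractions. Versikine, the cleaved versican G1 fragment, should favour the extract and early eluate, while large versican favours the pool. This matters because the evidence is limited, and tissue with little cleavage may still show G1 enrichment.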